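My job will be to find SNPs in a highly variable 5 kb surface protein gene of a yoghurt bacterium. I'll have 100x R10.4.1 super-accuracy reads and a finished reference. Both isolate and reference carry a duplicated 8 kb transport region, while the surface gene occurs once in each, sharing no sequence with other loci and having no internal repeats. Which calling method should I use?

Closely packed variants and a long duplication in one project make me think about misplaced reads. When the two coincide, reads can cross between similar copies and weaken the true allele until the caller drops it. A changed gene then passes for reference sequence, with coverage looking ordinary.

That requires a second, similar stretch to send or receive the reads. My target has none in either genome, and the duplicated transport region is unrelated to it. I am left with dense variation in unique sequence, which Clair3 usually handles very well on reads of this quality.

I'll map to the whole reference, run Clair3 in haploid mode with the appropriate model, apply our usual quality filters, and report the SNPs in the surface gene.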